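A lentiviral gene delivery particle is roughly 100 nanometres across, yet light scattering can make a purified preparation look several times that size. The particles cluster, probably through their surface sugars, and the instrument sizes each cluster whole.

Magnetic beads carrying RNA play a similar trick. Stirred in pure water, they clump within minutes, probably linked by the RNA. A magnet catches clumps more easily than lone beads, which flatters the separator under test. In both cases, a group's behaviour gets credited to an individual.

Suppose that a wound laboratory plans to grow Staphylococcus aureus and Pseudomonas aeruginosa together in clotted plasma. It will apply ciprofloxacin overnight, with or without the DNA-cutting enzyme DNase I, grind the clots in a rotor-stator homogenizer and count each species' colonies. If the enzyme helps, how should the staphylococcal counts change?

An agar plate also takes groups for individuals: one bacterium and ten stuck together each make one colony. Separate the ten, and the count climbs without any new life. Staphylococci are the sticky particles here, and DNA is part of their glue. Their clusters can withstand grinding yet yield to the enzyme, which probably explains why it can raise counts. Shrinking clumps from ten living cells to two would completely conceal an extra 80% kill.

So even a helpful enzyme may leave counts unchanged or higher, and that result alone cannot condemn it. The laboratory should compare enzyme alone with its plain buffer, looking for a rise, and examine the suspensions it actually plates. If clumping differs, it should wash out the antibiotic, disperse samples from every group with ultrasound shown to spare free cells, and recount when particle sizes agree.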